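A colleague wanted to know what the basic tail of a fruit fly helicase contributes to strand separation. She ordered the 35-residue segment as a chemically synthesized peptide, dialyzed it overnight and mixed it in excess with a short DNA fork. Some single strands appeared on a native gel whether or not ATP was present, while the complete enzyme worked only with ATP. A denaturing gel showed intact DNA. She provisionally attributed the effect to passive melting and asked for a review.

Her reading is reasonable. Activity without added ATP would call for absorbance ratios and longer dialysis if the fragment were a motor core isolated from cells, since such a core may bring bound nucleotide along. This peptide was made chemically and has no ATP-binding fold, so that concern does not apply. The intact DNA also argues against a nuclease. She should continue with ordinary binding titrations, checking that the peptide prefers single strands to duplex and that melting follows its binding.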